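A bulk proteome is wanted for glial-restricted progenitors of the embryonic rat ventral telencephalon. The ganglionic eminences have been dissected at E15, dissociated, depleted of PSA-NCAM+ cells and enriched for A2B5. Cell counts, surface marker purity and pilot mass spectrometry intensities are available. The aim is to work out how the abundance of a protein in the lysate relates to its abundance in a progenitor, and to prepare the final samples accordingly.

A lysate sums all the cells put into it. Let p be the progenitor fraction, and let G and N be a protein's abundance in progenitors and neurons. With similar total protein per cell, the measurement is

M = pG + (1 − p)N.

M therefore represents G across the proteome only when p approaches one.

Now suppose a purification multiplies progenitor numbers by a and neuron numbers by b. The new fraction is

p′ = ap / [ap + b(1 − p)].

Telencephalic neurons can be A2B5+/PSA-NCAM− themselves. Sorting again on those markers then gives a ≈ b, leaving p unchanged. In dorsal tissue, it stays near one fifth. Purification requires a property for which a greatly exceeds b. Culture supplies this: progenitors attach and divide, whereas postmitotic neurons adhere weakly and survive poorly in progenitor medium. Each replating compounds the difference, which leads to these steps.

1. Estimate p as the βIII-tubulin-negative share of a fresh aliquot, since the dorsal value cannot be assumed for ventral tissue. If neurons are absent, harvest directly.
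2. Otherwise, incubate at 37°C on fibronectin/laminin in DMEM/F12 with 10 ng/mL bFGF and N2-type supplements. Exclude serum, which makes astrocytes. Using PDGF-AA in place of bFGF reverses the selection.
3. Carry only attached cells through two passages in about seven days.
4. Count βIII-tubulin+ cells in a matched dish. With none among n cells, the 95% upper bound is approximately 3/n, or 1% for 300. Consider another passage if any appear.
5. Check for A2B5, nestin and Sox2. Confirm in six-day differentiation assays that the cells produce oligodendrocytes and astrocytes but no neurons, using unsorted cells as the neuronal control.
6. Wash and extract every replicate at the same culture age and passage.

M now estimates G for cultured progenitors. Whether their proteome matches the embryonic one is unestablished, and comparing fresh with cultured lysates cannot settle it, because both p and G may have changed.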